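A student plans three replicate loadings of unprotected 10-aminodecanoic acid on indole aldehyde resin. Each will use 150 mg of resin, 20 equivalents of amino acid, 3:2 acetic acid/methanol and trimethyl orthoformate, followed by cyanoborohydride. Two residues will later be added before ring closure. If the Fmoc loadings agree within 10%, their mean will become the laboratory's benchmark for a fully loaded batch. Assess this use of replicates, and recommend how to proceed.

Model answer: Ring strain is the customary concern in such a synthesis, but a C10 linker with two added residues is long enough that closure usually goes acceptably.

The weakness is that all three replicates drive an equilibrium with the same chemically active additive. Anything added to consume a by-product may also act on the reactants. A loss of that kind recurs in every run, so close agreement cannot reveal it.

The additive here is orthoformate, and the reactants at risk are the amine and the resin-bound aldehyde. It might use up the former or acetalize the latter, but the mechanism is unproven. The size of the penalty has to be known from experience, which so far is limited: loading is roughly a third of that reached with molecular sieves. The student could therefore obtain three concordant values and certify poorly loaded resin as full.

The method should be changed before it is replicated. Direct loading in acetic acid/methanol is sound, but even in this acidic medium the dehydrant should be a large excess of 3 Å sieves. For each replicate, dissolve the amino acid in 7.5 mL of acetic acid and add it to the resin with 5 g of sieves in 5 mL of anhydrous methanol. Shake at 37 °C for 18 hours. Separate the suspension from the sieves, then reduce with 30 equivalents of NaBH3CN for 18 hours, venting in a fume hood and segregating cyanide waste. Assay dust-free, dry, Fmoc-protected samples, report the mean as typical for this procedure, and continue to measure each new batch.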